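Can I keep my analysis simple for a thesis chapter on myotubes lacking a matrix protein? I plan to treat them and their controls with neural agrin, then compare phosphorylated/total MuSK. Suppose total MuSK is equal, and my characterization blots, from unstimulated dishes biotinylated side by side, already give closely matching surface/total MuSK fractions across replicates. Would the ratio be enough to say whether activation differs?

Compare the surface/total fractions first, because they decide whether the ratio needs any adjustment. In the case you describe they match, so phospho/total is enough.

Trouble arises when losing a matrix protein changes the share of receptor that ligand can reach. Cultured myotubes lacking ColQ, for instance, make a normal amount of MuSK but display some 40% less on their surface. Their whole-cell ratio after agrin resembles that of wild type, even though phosphorylation worked out per surface receptor is substantially greater. For cells like those, you divide phospho/total by the surface level, each relative to control, and give the result alongside the original ratio.

Your characterization blots are the right check for this. The two genotypes are labeled together and without agrin, so activation-driven internalization doesn't distort the comparison. Equal totals and equal surface fractions put your relative surface level at about one, and dividing by one would leave your answer where it was.

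Cite the matching fractions in the chapter, and go ahead with phospho/total as your measure of activation.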